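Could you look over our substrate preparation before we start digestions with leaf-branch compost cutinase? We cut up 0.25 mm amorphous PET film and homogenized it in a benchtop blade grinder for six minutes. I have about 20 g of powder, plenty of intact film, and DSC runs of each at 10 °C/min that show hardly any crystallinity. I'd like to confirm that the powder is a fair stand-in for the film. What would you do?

Low crystallinity readings arise whenever melting and cold crystallization nearly cancel, whether the amorphous chains are mobile or rigid. Your grinder could have made mobile chains rigid, and thus less degradable, without affecting that balance. The glass-transition step distinguishes them, since rigid chains add nothing to it.

First, confirm the heat-capacity calibration and collect triplicate first heatings of film and powder. Extend the flanking baselines to the transition's midpoint and multiply their separation in W/g by 6 s/K, the inverse of your heating rate, to get ΔCp. Use a modulated scan's reversing signal if peaks overlap.

Next, tabulate the mobile share as ΔCp/(0.405 J/(g·K)), crystallinity as (ΔHm − |ΔHcc|)/(140 J/g), and the rigid share as the remainder. Keep the powder if all three match the film. If it has traded mobile for rigid beyond your uncertainty, grind fresh film cold after freezing it in liquid nitrogen.

Finally, digest chilled and unchilled preparations sieved to the same size. Evidence for the size of the penalty is limited, so see whether your yields follow the mobile share.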